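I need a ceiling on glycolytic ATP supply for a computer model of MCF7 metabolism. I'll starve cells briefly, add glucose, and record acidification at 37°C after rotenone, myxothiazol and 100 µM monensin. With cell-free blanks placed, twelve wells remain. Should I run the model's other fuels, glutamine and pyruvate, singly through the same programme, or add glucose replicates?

Your ceiling treats everything in one readout as the work of one process. Other contributions would raise it, and replication cannot average them away. Microbiologists meet this when they infer benzene breakdown from nitrite, which dilute cultures can make before touching benzene, probably by feeding on medium additives. Here, any acidification signal beyond glycolysis would give your model ATP that the cells cannot supply.

Choose the other fuels. After those drugs, MCF7 cells without sugar can show 15–18% of the glucose capacity despite the usual corrections, for reasons still unsettled. Use six wells per fuel, matching starvation, injections and timing. Subtracting their apparent capacity isn't a validated correction, so run the model with both the original and the reduced ceiling, and trust the predictions that survive both.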